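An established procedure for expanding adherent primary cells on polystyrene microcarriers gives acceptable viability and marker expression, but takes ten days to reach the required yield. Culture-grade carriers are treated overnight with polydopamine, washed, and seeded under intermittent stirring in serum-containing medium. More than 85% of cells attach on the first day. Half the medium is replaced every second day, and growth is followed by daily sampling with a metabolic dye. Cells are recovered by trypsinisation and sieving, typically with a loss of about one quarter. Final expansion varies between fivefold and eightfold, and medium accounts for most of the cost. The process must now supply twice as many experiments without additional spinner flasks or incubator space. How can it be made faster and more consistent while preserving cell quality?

I would first test whether you need the polydopamine. Culture-grade polystyrene already supports growth, and an overnight coating can strengthen attachment while slowing division, even in serum. Results differ between labs and may not carry over to stirred carriers, so compare your current carriers with uncoated and collagen-coated ones at small scale. Check attachment, doubling time from nuclei counts and recovered yield, and switch if either alternative does better.

Then improve the harvest and add fresh carriers during culture. Raising recovery from 75% to 90% gives 20% more cells without extra medium, although doubling output will also require higher density or shorter runs.

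- Wash twice with calcium-free PBS, then use warm trypsin-EDTA or TrypLE for 5 to 10 minutes with stirring. Rinse the sieve twice and stain the spent beads. If cells remain in matrix-bound clumps, try collagenase first.
- Add 50 to 100% more carriers around day 3 or 4, before confluence, with several hours of intermittent stirring to encourage transfer. If cells transfer poorly, start with more carriers and proportionally more cells.
- Standardise passage, serum lot and inoculum, starting at about 5,000 cells/cm², and stir just fast enough to suspend the beads.
- Feed according to glucose and lactate, keeping glucose above about 1 g/L. Supplementing glucose and glutamine can save medium. For mesenchymal cells, try 1 to 5 ng/mL FGF-2.
- Count nuclei to time the harvest, since metabolic dyes can misrepresent density. Harvest as growth begins to slow, aiming for day 7.

Compare the revised process with the current one over three runs, checking markers, function, population doublings and cost per recovered cell. If recovery stays poor, try dissolvable carriers. Freezing surplus cells will also buffer demand.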